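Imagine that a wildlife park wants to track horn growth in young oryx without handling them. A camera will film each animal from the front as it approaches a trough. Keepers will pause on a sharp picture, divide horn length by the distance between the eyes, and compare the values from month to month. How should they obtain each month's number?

A picture projects a straight horn of length L, tilted by θ from the image plane, to L cos θ. Nodding leaves eye spacing W unchanged, so the measured ratio is approximately (L/W) cos θ. A 30° tilt removes about 13%, however sharp the picture. That loss vanishes as θ approaches zero.

This geometry probably explains why single aerial stills tend to age some walruses too young. Its practical size in oryx needs checking by remeasuring independently chosen frames. Compare many frames each month and measure where the horn lies most perpendicular to the sightline.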